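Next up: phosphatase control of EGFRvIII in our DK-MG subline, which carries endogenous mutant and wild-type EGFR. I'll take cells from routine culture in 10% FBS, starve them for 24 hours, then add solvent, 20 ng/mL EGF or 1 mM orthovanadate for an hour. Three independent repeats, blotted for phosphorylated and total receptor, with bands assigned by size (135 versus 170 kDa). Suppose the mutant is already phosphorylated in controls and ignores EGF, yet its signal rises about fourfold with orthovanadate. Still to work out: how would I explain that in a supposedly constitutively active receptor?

The blot measures a balance between phosphate addition and removal. "Constitutively active" means that the kinase works without ligand, and does not imply that every receptor is fully phosphorylated. EGFRvIII lacks much of the ligand-binding region, which explains why it ignores EGF, but its activity is modest compared with fully stimulated wild-type EGFR, and its phosphotyrosines remain accessible to phosphatases.

Orthovanadate inhibits tyrosine phosphatases. If addition continues while removal slows, phosphorylation accumulates, and an hour is ample for sites that turn over in seconds to minutes. A fourfold rise relative to total receptor implies, roughly and assuming a linear blot, that no more than a quarter of the measured sites were occupied beforehand.

Could this be a quirk of a long-cultured subline? Drift could alter receptor or phosphatase levels and hence the exact fold change. But dephosphorylation of EGFR is ordinary cell biology, so no acquired abnormality is needed to explain the response. Treated and control cells also share the same culture history. Drift does not change the interpretation.

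The 170 kDa band provides an internal comparison and should respond to EGF while the 135 kDa band stays flat.

The explanation is that EGFRvIII is constitutively active but only partly phosphorylated, because tyrosine phosphatases continually remove its phosphates. Orthovanadate releases that restraint, allowing ongoing ligand-independent phosphorylation to build up about fourfold.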